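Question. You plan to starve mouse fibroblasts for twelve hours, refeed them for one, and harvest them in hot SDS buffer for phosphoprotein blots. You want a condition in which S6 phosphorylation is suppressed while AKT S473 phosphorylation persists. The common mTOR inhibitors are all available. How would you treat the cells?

Model answer. The job relies on a drug distinguishing two complexes, and such selectivity can fail to carry over from one kind of measurement to another. Brief everolimus treatment, for example, spares phospho-AKT yet lowers both Rictor and Raptor in mTOR precipitates. To be misled by that, however, one must use signalling to predict which partners survive extraction, or the reverse. These samples are denatured at harvest and read only for phosphorylation, so no complex needs to be recovered.

The customary short rapalog treatment is therefore right. Add 40 nM everolimus for the last hour of starvation and keep it present during refeeding, alongside a vehicle control. Blot phospho-S6 and phospho-AKT against their total proteins, expecting the first to fall and the second to hold.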